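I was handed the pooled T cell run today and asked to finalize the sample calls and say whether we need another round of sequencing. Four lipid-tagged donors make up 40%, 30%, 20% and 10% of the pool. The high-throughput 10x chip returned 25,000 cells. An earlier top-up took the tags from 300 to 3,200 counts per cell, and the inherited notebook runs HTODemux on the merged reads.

I shouldn't assume the merged reads give the better calls. HTODemux, like GMM-Demux, can turn more and more singlets into apparent doublets at high depth, even while the negatives shrink reassuringly.

I need a yardstick that doesn't depend on tags. This chip gives 0.4% doublets per 1,000 cells, hence 10%. The squared donor shares sum to 0.30, so I should see 10% × 0.70 = 7%.

I'll make demux_tags my main caller and run HTODemux beside it, holding the barcodes fixed, on all reads and on triplicate subsamples at 0.1%, 1%, 10% and 50%. The effect isn't widely documented, so I want my own curve. If HTODemux drifts above 7%, I'll ask whether several genotype demultiplexers agree that the added doublets contain one donor.

I mustn't simply reward the lowest doublet count, since hashSolo or a permissive hashedDrops could win by missing real ones. I'll also tally unassigned cells, which default hashedDrops can inflate. We're far beyond 100 counts per cell, so unless the tags prove very noisy, I'll advise against more sequencing.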